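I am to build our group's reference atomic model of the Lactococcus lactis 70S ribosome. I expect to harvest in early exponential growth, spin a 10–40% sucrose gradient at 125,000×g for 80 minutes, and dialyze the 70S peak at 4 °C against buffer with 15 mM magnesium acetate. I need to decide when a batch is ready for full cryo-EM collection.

A tidy peak won't be enough. This protocol gives plenty of 100S dimers on grids from one L. lactis strain, and mine shares its long-form hibernation promoting factor (HPF). I could unknowingly model half a dimer as my free ribosome.

After dialysis, I'll inspect a few hundred ribosomes in thinly populated holes, counting pairs only when their 30S subunits join, and checking that junction in 2D classes. If pairs are uncommon, I'll document them and collect. Otherwise, I'll offer the batch as extra dimer particles and try a strain without HPF's C-terminal domain.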